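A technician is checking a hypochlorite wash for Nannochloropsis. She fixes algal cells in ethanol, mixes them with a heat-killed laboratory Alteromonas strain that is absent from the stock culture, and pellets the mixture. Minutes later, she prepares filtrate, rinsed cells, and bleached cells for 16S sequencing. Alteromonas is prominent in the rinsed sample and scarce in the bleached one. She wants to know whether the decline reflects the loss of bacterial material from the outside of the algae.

Reads from rinsed algae combine two sources, attached copies E and internal copies I. After bleaching, the surviving copies are bE + aI, where b and a are the respective survival fractions.

For a bacterium that has grown with living algae, a decline is ambiguous. Even an internal resident can fall from around a third of reads to under 5%, perhaps through internal DNA damage or loss of an abundant extracellular stage. Although evidence for this is limited, such a taxon is reported as closely associated, with location unresolved until imaged.

Here, dead bacteria were added to fixed algae minutes before washing. They could neither invade nor be engulfed, and the culture contained none beforehand. Hence I = 0, and the copies simply change from E to bE. There is no internal population to overlook.

The technician can take the usual reading, giving both percentages and reporting that the wash depleted external Alteromonas DNA. No imaging is needed for that conclusion. Because percentages also depend on the other bacteria remaining, she should describe the depletion as relative.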